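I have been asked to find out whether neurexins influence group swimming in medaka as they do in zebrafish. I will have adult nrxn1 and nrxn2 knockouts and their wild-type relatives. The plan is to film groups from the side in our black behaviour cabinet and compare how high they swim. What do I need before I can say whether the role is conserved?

The zebrafish phenotypes I am trying to match depend on the surroundings. Enclosing the tank weakens or erases severe bottom-dwelling in nrxn2 mutants, and it brings nrxn1 mutants up to the surface. Wild types show no evident shift. Medaka may or may not respond this way, but with the cabinet alone I could declare nrxn2 function divergent under conditions that can conceal it even in zebrafish.

So each line and its wild types must also be filmed uncovered in the open room, in the same transparent tank at the same water depth. I'll start with four fresh shoals of ten per genotype per setting, allowing five minutes to settle and ten to record. I'll score top, middle and bottom thirds, since a bottom count could overlook surface crowding.

Taking shoals as replicates, I'll estimate the mutant minus wild-type gap in each setting and test whether it changes. I'll report both, and write "normal" only if both confidence intervals exclude a meaningful difference. I'm booking the cabinet and the centre bench for all three genotypes.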